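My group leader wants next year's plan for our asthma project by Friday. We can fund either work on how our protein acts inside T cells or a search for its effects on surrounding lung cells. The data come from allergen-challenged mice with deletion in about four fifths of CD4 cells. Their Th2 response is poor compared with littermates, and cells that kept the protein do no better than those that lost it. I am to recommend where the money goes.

The customary reading would send the money to the lung environment, since both genotypes behave alike, but an intrinsic defect could produce this same pattern. Th2 cells depend on one another's IL-4. With most suppliers disabled, our escapers may never have had a chance, and I could cancel the right project.

I will make the funding conditional on mixed chimeras. Irradiated CD45.1 hosts will get half CD45.1/CD45.2 control marrow and half CD45.2 mutant marrow, which should lift competent cells from one fifth to three fifths. I must budget at least eight weeks before challenge, plus a control-only group to show whether the response has recovered. We will exclude host cells, separate out escapers by staining, and compare each donor's GATA3+ IL-4+ share of CD4 cells within each animal.

If mutants stay impaired beside healthy controls, I will back the intracellular work. If both respond normally, I will favor the environmental search. If both remain weak, we should repeat with more control marrow before committing. I will describe IL-4 shortage as a hypothesis, since this experiment does not test it directly.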